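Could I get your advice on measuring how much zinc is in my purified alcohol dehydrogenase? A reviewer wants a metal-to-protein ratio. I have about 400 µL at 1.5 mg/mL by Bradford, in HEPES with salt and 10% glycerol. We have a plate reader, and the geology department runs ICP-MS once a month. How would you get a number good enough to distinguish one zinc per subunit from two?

Use ICP-MS, and replace the Bradford value, whose error could blur one zinc into two. Measure A280 in 6 M guanidine using the sequence-derived extinction coefficient, or use amino acid analysis if bound cofactor is likely. Assuming 40 kDa subunits, you have about 38 µM, giving 2.5 mg/L zinc for one site or 4.9 mg/L for two, which is plenty.

Exchange 200 µL into Chelex-treated HEPES and salt on a prewashed spin desalting column to remove free zinc and glycerol, then measure the protein. Use metal-free polypropylene, and avoid glass, EDTA and DTT.

Digest three 40 µL aliquots, each in 100 µL of concentrated trace-metal nitric acid at 80 °C for an hour, then dilute to 5 mL. Expect roughly 20 or 40 µg/L, before desalting losses. Include column-passed buffer blanks and a zinc-spiked sample, and confirm the preferred volume and acid strength with geology. Report mean zinc per subunit with its SD, and check activity after desalting, since zinc loss can give an intermediate ratio.

If you can't wait, use the plate reader with 100 µM PAR in buffered 4 M guanidine, reading at 500 nm against matched 0 to 20 µM zinc standards. Use about 4 µM subunits, plus 1 mM MMTS to release cysteine-bound zinc.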